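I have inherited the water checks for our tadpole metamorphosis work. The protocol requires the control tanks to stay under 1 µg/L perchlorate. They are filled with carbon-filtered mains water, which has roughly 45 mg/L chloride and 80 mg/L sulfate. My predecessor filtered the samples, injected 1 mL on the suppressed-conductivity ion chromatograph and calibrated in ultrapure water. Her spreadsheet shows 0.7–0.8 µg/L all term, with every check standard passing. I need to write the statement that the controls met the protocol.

What catches my eye is a full millilitre of mineral-bearing water being compared with standards that contain almost no other ions. Chloride and sulfate will leave a tail that distorts the small perchlorate peak. At this level I could be missing a third to a half, and clean check standards would never show it. Her readings might mean 1.0–1.6 µg/L.

Not every laboratory sees the same loss, so I need my own figure. I will spike perchlorate-free water of matching composition at 1 and 5 µg/L and inject 500, 750 and 1000 µL. Recovery is the spiked water's area divided by the area of an equal ultrapure standard. I expect it to be worst at the lowest level and largest volume.

I will divide her readings by the recovery for 1 µg/L at 1000 µL, because the higher spike would flatter them. For future runs, I want a volume giving 85–115% recovery with enough sensitivity. Meanwhile, I will describe the controls as probable exceedances and send retained samples for mass spectrometry.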